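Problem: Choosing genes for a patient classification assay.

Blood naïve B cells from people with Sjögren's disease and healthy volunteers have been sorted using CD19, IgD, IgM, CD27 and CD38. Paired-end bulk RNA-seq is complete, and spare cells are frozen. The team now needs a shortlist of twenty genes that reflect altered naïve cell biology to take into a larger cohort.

Check receptor mutations in every donor's fraction before ranking genes. Otherwise, your shortlist may track the number of memory cells in each tube. Reanalysis with the sorting antibodies only confirms that cells still fit the gate.

Memory content can be around 30% in naïve gates applied computationally to CITE-seq, and it varies with disease. Limited evidence puts healthy fluorescence sorts nearer 95% unmutated. The reason is unknown and findings differ among laboratories, so measure your own samples.

1. Reconstruct receptors from the RNA-seq, or sequence them directly if coverage is poor.
2. Align them to germline genes and record isotype and mutations per sequence. Naïve receptors should be essentially unmutated IgM/IgD. Isotype alone overlooks unswitched memory.
3. Estimate each donor's memory-like share. One or two mutations do not establish memory, whereas ten or so are much more suggestive. Avoid treating read fractions as cell fractions, since plasmablasts produce abundant immunoglobulin RNA.
4. Compare groups. If contamination is low and similar, rank genes normally. If it differs, repeat the ranking with contamination as a covariate, or confirm candidates in single cells before calling them intrinsic.

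Consider a new sort only when contamination is demonstrated:

5. Within the naïve gate, plot CD20 against CD24, then CD21 against CD24. Draw polygons around the dense CD20-low/mid, CD24-low/mid, CD21-mid population. Expect most memory contaminants to remain.
6. Collect or count the mixed, memory-rich IgD− CD27− cells separately, and report your marker definitions.
7. Pilot the yield in both groups. You will lose many cells, including CD21-low populations that may matter in Sjögren's disease. These gates have been tested only computationally, and not in autoimmunity.
8. Repeat the receptor comparison before finalising the shortlist, because tighter gating does not break the link between contamination and disease.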